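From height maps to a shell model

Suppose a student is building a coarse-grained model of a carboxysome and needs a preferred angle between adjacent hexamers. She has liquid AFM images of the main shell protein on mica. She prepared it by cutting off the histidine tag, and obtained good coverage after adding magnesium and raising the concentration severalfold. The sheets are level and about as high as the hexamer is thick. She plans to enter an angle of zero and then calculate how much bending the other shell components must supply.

The telling detail is that good coverage took magnesium and extra protein. Mica is negatively charged, and cleavage removed a cationic anchor. The sheet now adheres directly to a flat surface, which may have imposed the zero angle. A model built on it could credit other components with bending that the hexamers supply themselves.

Before fixing the parameter, she should image the uncleaved protein. A flexible tag probably holds the sheet slightly clear of the mica and lets it curve.

1. Retain the tag and its whole linker. Locate the tagged face in the structure, since it will probably point downward and so defines the direction of any bend.

2. Use phosphate or MES at pH 6.5 without divalent cations. Histidines gain charge as the pH falls below 7.

3. Deposit 50–100 ng, aiming for separate islands. If none appear, lower the pH by half a unit or add a little protein before considering magnesium.

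4. Rescan for up to an hour. Avoid glutaraldehyde, and do not average frames taken minutes apart.

5. Measure height against bare mica. An excess of roughly a nanometer over the structural thickness is consistent with tethering.

6. Section individual patches and calculate slope as arctan(rim rise / horizontal distance). Relief far below one protein thickness argues against stacking, and curvature in isolated islands argues against crowding.

7. If material allows, repeat with another linker and with a related protein bearing the same tag.

The slope describes a whole patch, so she should adjust the angle between hexamers until modeled patches match the measured profiles. That angle and zero should both be run as candidates. The flattening explanation rests on limited evidence from one protein family, and curvature on mica does not prove curvature in cells. If the tethered patches are also flat, zero becomes a better supported choice.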